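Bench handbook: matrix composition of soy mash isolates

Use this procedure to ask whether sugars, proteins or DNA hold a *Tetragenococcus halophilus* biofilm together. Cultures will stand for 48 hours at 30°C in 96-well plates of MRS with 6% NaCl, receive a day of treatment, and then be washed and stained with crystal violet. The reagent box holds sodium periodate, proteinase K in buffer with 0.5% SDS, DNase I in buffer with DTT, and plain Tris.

1. Prepare each reagent's complete buffer, omitting only the active ingredient, for its control wells. Plain Tris cannot distinguish an enzyme's action from that of SDS or DTT.
2. To lower staining, add 10 µl of DNase I stock (1 mg/ml in 0.1 M Tris, 1 mM DTT) directly to each assigned well. It works even at this salinity.
3. Give separate wells 10 µl of 100 mM periodate or 1 mg/ml proteinase K stock, and controls 10 µl of their buffers. Expect both treatments to darken these biofilms, which defeats the habit of scoring each polymer by the stain lost.
4. After 24 hours, wash, stain and subtract blanks. If proteinase K reads above its enzyme-free buffer, the enzyme itself raises staining.
5. Never score a rise alone as extra biofilm or a missing polymer. Absorbance depends on both what survives washing and how much dye it binds.
6. Because untreated biofilm is still growing quickly, a drop can reflect removal or slower accumulation. Enter the DNase I result as "reduced staining."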